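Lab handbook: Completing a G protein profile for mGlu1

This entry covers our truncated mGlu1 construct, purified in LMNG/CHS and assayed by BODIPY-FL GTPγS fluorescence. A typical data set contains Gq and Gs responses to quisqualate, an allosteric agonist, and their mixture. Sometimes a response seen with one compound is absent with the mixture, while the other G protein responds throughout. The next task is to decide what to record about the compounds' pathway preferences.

1. Mark the absence as provisional. Detergent, even with CHS, can abolish a single response, and controls in that detergent cannot reveal this.

2. Find the temperature at which half the radioligand binding survives 30 minutes. Stay well below it to limit unfolding.

3. Move part of the same batch into 12% DMPC:CHAPSO (2.8:1) bicelles. This step matters most, because it changes the receptor's surroundings.

4. Run vehicle, each saturating ligand and the mixture in both environments, so every condition has a counterpart. Begin with 20 nM receptor, 100 nM heterotrimer and 100 nM BODIPY-FL GTPγS for 10 minutes at 15 °C.

5. Apply Dunnett's test against each environment's own vehicle, since basal activity can differ.

6. Repeat all treatments in cells, reading IP1 and cAMP. Coexpress a transporter to lower ambient glutamate, and include full-length receptor because truncation can alter coupling.

7. Record recovery in lipid as environment dependence, and continued absence in lipid and cells as support for ligand-directed selectivity. Precedent for recovery is slim, so assume neither outcome.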